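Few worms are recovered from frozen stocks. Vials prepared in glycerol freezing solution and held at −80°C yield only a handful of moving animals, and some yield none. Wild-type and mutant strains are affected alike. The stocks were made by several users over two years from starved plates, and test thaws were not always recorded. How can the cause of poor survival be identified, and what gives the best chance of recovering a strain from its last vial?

With all strains and several users affected, first suspect shared storage or freezing practice, especially freezer warming or cooling too quickly. The other main candidate is worm stage, because freshly starved L1s and L2s survive well, whereas adults, dauers and long-starved animals do poorly.

Compare recovery with freezing date, user and freezer position, and check any temperature logs. Batches that once passed a test thaw and now fail implicate storage, while failures tied to one user implicate preparation. Then freeze N2 from plates that have just run out of food, comparing current and fresh freezing solution. Mix equal volumes of worms and 30% glycerol freezing solution, and cool in a foam box at −80°C. Keep the suspension mixed while aliquoting, since worms settle quickly. Thaw after a week. Good survival with both points to past technique or storage, failure with only the old solution identifies that, and failure with both suggests cooling or thawing.

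Leave any last vial frozen until your thawing method works on that test batch. Carry it on dry ice, thaw at room temperature just until melted, and immediately spread the entire contents around the lawns of two or three fairly dry, seeded plates. Rinse the tube with M9 and plate that too. Keep them at 20°C, or 15°C for temperature-sensitive strains, and check daily for a week, moving survivors to fresh plates. One fertile hermaphrodite is enough, so avoid bleaching until the population has grown. If nothing recovers, try chunking old plates, which may hold live dauers, or ask the CGC or the originating lab.

Confirm the genotype and refreeze at least five vials, recording one test thaw and keeping a backup in liquid nitrogen or a separate freezer.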